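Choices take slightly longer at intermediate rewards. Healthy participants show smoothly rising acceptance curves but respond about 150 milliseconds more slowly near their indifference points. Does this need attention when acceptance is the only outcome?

No, this is expected and needs no correction. People take longer when accepting and rejecting are close in value, and about 150 milliseconds of slowing near indifference is unremarkable. Together with smoothly rising acceptance curves, it suggests that participants are weighing the offers as you intended.

Carry on with the planned acceptance analysis. Leave response time out of the covariates, because it reflects the same decision process as the choice, and adjusting for it could distort the reward effect. Avoid tight trimming of slow responses too, since that would preferentially remove the trials that best locate each person's indifference point.

The slowing would only matter if a response deadline were cutting off those decisions. If you have one, count missed responses at each reward level. If they are rare, you're done. If they cluster at intermediate rewards, lengthen the window for future sessions, and code existing timeouts as missing rather than as rejections.

Keep logging response times, as they cost nothing and would support a drift diffusion analysis if you later wanted one.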